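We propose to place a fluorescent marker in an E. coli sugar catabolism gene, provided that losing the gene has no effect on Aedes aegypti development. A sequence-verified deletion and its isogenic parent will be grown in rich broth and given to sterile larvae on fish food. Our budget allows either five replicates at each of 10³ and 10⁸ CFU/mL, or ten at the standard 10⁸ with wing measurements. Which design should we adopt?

**Review.** The familiar objection, that the strains might differ elsewhere in their genomes, is met by your verified, isogenic pair.

My concern is that you hope to demonstrate no effect while adding something that could itself be food. Where a need is met by a side route, the usual route can be closed with no visible cost. Frog researchers have a related difficulty: larvae given no food can still fill their guts, so growth assigned to yolk may partly come from swallowed matter.

Your side route would be the broth-fed bacteria themselves. If they nourish the larvae regardless of genotype, you would certify the site as neutral and carry an unrecognised defect into later experiments. Ten replicates would only estimate the compensated result more precisely.

Adopt the first design. An inoculum of 10⁸ CFU/mL hides the contribution of fatty acid degradation, probably by supplying metabolites that a small population must make from the diet. Whether it does so for sugar catabolism is untested, and the 10³ arm should tell you. Wash the cells, keep food equal, and check that the parent supports development at that dose. Count bacteria in water and fourth instars too. Accept the site only if proliferation and colonisation match the parent's and the low-dose confidence interval excludes a meaningful loss of adults.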